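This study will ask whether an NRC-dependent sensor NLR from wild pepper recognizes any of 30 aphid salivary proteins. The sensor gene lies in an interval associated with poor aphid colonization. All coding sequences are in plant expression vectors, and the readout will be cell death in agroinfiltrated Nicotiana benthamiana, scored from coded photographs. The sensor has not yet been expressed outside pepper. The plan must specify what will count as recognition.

Test the sensor's pairing with host helpers before scoring any salivary protein. A pepper sensor might activate N. benthamiana NRCs unprompted, making a standard wild-type screen uniformly positive, and a weaker promoter may not prevent this.

The sensor will first be expressed alone in wild-type and nrc2/3/4 plants. If it is quiet and functional in wild type, screening will proceed there. If it kills only wild type, screening will move to the knockout with a pepper NRC supplied. Death in both will require a different explanation.

A pepper NRC will qualify only if it leaves knockout tissue healthy, both alone and alongside the sensor, and restores death to a known compatible pair. Helper replacement has little evidence behind it, so success in pepper will not be assumed.

Each test site will receive sensor, qualifying NRC and one salivary protein, initially at OD600 0.2, with scoring at three days. Recognition will require death that disappears when the salivary protein is omitted or an unrelated sensor is substituted. Leaves whose positive control fails will be excluded. Claims of resistance will await aphid tests on stable transformants.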